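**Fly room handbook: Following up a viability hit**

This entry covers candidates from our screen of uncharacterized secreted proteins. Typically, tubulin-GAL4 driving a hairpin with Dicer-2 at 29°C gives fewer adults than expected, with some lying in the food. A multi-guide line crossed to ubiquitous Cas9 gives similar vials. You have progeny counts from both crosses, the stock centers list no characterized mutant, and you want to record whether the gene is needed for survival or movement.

Recording "essential" now could mislabel a dispensable gene, because separate artifacts can produce equally sick flies. How often this happens is unknown, so test each candidate.

1. Compare 25°C, 29°C, and 29°C with Dicer-2, including hairpins against dispensable genes. Boosting RNAi encourages nonspecific sickness.
2. Make germline nulls using nos-GAL4, UAS-Cas9 and your guides. This matters most, since nulls test gene loss without active reagents. Sequence two independent frameshifting deletions and check for overlapping genes.
3. Score trans-heterozygotes at the original temperature against Mendelian expectations and controls. Invert vials before eclosion, because buried adults mimic developmental death.
4. If nulls share the phenotype, record a requirement, ideally with rescue. Until then, write "unconfirmed."
5. If nulls are normal, run each reagent in both backgrounds. Count knockdown adults and siblings in nulls (a, b) and wild types (c, d). Calculate OR = ad/bc, with 95% interval exp[ln OR ± 1.96√(1/a + 1/b + 1/c + 1/d)]. An interval above 1 indicates protection, as compensation predicts. Persistent lethality or immobility in nulls indicates an artifact of that reagent alone.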